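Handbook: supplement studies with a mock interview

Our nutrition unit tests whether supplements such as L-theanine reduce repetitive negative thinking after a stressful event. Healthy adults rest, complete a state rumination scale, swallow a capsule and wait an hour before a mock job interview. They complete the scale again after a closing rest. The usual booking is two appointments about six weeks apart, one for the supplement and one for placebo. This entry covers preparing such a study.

Reliable rumination increases over an early baseline can nearly vanish at a second interview, even while heart rate and distress still climb.

1. Prefer one interview per person, in parallel groups. Among habitual ruminators, expect responders to shrink from around 40% to a few percent on repetition, which balancing capsule order cannot repair.

2. Add a rating immediately before the interview, because scores may fall during the wait and mask a later rise. Keep the resting rating too, since it matches the closing rest.

3. Divide each person's change from each baseline by SD × √(2 × (1 − r)), where SD is the baseline standard deviation and r is reliability. Fix this denominator across appointments so that counts are comparable.

4. Tally results above 1.96, below −1.96 and between, per appointment and trait group. Decreases need their own count, but may predate the interview.

5. Treat the second appointment as uninformative about prevention if both baselines show no mean rise and increases near the chance rate of 2.5%.

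6. Pilot both appointments, because the evidence comes from one laboratory and does not cover supplements.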